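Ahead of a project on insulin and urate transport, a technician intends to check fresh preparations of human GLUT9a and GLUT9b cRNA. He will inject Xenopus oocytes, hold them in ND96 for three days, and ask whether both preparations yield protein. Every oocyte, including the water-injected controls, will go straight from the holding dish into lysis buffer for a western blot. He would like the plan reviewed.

The plan is sound. ND96 becomes a problem when the goal is to see insulin stimulate GLUT9a urate uptake through the endogenous receptor, since a roughly threefold rise seen without K⁺ is undetectable in that buffer. These cells, however, are only making protein before being lysed. They will meet neither insulin nor urate, so no transport response can be missed. Withholding K⁺ for three days would simply run down their ion gradients. He should incubate them in ND96 and run the blot as proposed.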